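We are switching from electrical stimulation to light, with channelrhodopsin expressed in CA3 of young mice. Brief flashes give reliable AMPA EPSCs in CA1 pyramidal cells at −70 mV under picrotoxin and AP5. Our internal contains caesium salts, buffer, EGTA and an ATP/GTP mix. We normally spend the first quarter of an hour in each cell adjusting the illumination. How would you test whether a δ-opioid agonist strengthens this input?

Put 100 µM spermine in the patch pipette, and settle the illumination settings before breaking in. However you excite the axons, the pipette drains the postsynaptic cell's polyamines. This frees calcium-permeable AMPA receptors from block, even at your holding potential. Responses could double while you adjust the light, using up the very mechanism that δ agonists seem to engage.

Use pilot cells to choose a flash giving about 20% of the maximal response. Deliver it every ten seconds from break-in, provided the opsin responds consistently. Calculate the mean amplitude at 10–15 minutes divided by that in the opening 30 seconds. Look for a ratio near one, as a much higher value suggests washout. Then add the agonist, avoiding previously potentiated inputs, and read its effect after 10–20 minutes.

Not every lab sees such enhancement, so mix in spermine-free recordings to check the dependence, and confirm the receptor with a δ antagonist. Direct µ effects are less certain still, and also require field recordings with and without GABA-A blockade.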